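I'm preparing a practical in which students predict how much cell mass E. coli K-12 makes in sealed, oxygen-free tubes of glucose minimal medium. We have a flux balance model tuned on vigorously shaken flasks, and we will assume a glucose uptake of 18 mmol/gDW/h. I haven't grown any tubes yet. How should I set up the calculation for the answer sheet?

The shaken flasks matter here, because they mean your ATP maintenance was fitted aerobically. That total reaches about 70 mmol/gDW/h in fast growth, whereas the fermentative total stays near 20 across growth rates. Keeping it could put predicted growth a third to a half too low.

Close oxygen, replace growth-associated maintenance with roughly zero, and set non-growth-associated maintenance to 20 mmol/gDW/h. Preserve ATP used as a biomass building block, and vary both settings to show sensitivity. Labs disagree on this pattern, so check growth and acetate secretion in a few tubes before class.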